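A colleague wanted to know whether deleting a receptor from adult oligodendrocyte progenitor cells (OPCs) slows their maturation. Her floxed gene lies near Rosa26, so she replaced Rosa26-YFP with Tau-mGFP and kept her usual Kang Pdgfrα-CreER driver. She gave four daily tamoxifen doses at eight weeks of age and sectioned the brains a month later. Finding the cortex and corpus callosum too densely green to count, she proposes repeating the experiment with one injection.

One injection is unlikely to help. Although the Kang driver is specific with Rosa26-YFP, pairing it with Tau-mGFP can spread GFP across the CNS, even after a single dose and as early as day 7. The evidence is thin, and recombination in neurons is only an untested explanation.

She should rebuild the cross with the less efficient Rivers Pdgfrα-CreERT2 line, verifying its source because the names are so similar. Before breeding cohorts, she should check for distinct cells at days 7 and 30 by staining GFP and PDGFRα, including vehicle-treated and Cre-negative animals.

Some OPCs will be green, and that fraction should match between genotypes. She can then score PDGFRα-positive cells as OPCs, negative cells without internodes as premyelinating, and cells with internodes as myelinating.

Rivers reaches roughly half of OPCs, so she must measure deletion separately and confirm her result in Kang mice without Tau-mGFP. They should drink 0.2 mg/mL EdU from day 7 for about 24 days. Once she has verified that nearly all OPCs are labeled, she can compare EdU-positive, CC1-positive cell densities.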